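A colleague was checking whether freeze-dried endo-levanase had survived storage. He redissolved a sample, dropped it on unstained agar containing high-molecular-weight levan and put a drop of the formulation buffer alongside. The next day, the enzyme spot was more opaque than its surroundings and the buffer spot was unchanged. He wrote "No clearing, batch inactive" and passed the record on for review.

Checking for clearing is the natural first move, but it cannot justify rejecting this batch. Partly hydrolysed levan can turn agar opaque, so either opacity or clearing indicates possible activity. He should melt plugs from both spots and untouched agar at 100°C, then run thin-layer chromatography with levan and small-sugar standards. A ladder of oligosaccharides unique to the enzyme spot would support surviving endo-activity. This check matters because the clouding effect has been little tested across enzymes and levans. To learn how much activity remains, he should measure initial reducing-sugar release.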